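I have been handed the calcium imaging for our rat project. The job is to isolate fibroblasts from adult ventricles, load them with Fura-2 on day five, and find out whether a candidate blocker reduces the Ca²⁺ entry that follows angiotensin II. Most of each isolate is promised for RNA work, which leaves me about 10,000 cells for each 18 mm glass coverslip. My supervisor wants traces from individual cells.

My instinct is to spread them out for easy outlining, but 10,000 cells over 254 mm² is only about 40 cells/mm². Adult mouse cardiac fibroblasts grown that thinly turn myofibroblast-like within about five days, release less Ca²⁺, and can lose measurable entry. If rat cells do likewise, I will have nothing to block.

I want more than about 300 cells/mm² locally, so I must shrink the area. I will pre-plate for 24 hours, trypsinize, and resuspend at 1,000 cells/µL. Each dry coverslip gets one central 10 µL drop, no wider than 6 mm. After one to two hours in a humidified incubator, I will gently add 2 mL of medium. Serum gets swapped for 0.01% albumin at least a day before recording. For individual traces, I can draw small regions inside cells in the middle of the patch.

That target rests on limited mouse work, so I should first try several densities, staining for α-smooth muscle actin and checking for entry when Ca²⁺ is restored. Blocker and vehicle coverslips must then match in density and age.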